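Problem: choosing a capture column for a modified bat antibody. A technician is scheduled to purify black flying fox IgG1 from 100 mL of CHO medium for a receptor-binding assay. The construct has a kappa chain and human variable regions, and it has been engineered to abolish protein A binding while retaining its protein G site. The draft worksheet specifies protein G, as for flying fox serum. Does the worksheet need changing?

The engineered loss of protein A binding settles this choice. Protein G is the one resin of the two that will capture this molecule.

Copying a serum method can mislead when the product has an unmodified Fc. Serum IgG from the flying fox family can favour protein G, yet ordinary recombinant black flying fox IgG1 purifies on either resin, and protein A is its default. For unfamiliar species, that is a reason to compare small columns before excluding one. Here, protein A is excluded by the design of the construct itself, so a comparison would only use up sample.

Clarify the medium and load it onto protein G equilibrated at neutral pH, keeping below the column's capacity. Collect the flow-through and wash until absorbance returns to baseline. Elute with 100 mM glycine, pH 2.7, into tubes containing enough Tris to neutralise the fractions. Look for heavy and light chains near 50 and 25 kDa on a reducing gel, then exchange the pool into assay buffer.

Leave the worksheet as written and run protein G.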